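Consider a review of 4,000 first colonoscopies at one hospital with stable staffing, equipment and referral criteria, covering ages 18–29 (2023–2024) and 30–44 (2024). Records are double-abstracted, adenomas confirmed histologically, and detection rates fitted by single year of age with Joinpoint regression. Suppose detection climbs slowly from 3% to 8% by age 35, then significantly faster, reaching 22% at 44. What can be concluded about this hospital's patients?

Among this hospital's patients having a first colonoscopy, adenoma detection increases with age and rises more steeply from about the mid-thirties. The gain is roughly 0.3 percentage points per year of age up to 35, compared with roughly 1.6 per year from 35 to 44.

Only the youngest group includes examinations from 2023, which could matter if detection had changed sharply between the two years. With staffing, equipment and referral criteria stable, there is little reason for such a change. Any shift would also affect only ages below 30 and would appear as a step at that boundary. The bend lies at 35, and everyone from 30 to 44 was examined in 2024, so the extra year cannot explain the climb from 8% to 22%.

Histological confirmation and double abstraction support the counts, and the fitted change in slope is significant. The turning point is an estimate, best reported with its confidence interval, but patients aged 44 have adenomas detected nearly three times as often as those aged 35.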